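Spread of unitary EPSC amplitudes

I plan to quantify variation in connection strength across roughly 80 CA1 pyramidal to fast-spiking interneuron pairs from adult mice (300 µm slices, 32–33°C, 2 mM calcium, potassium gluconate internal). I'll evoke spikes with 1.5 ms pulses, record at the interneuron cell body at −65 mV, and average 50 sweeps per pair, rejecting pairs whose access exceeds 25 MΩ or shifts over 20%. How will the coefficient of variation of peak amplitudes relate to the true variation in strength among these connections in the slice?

My electrode measures the current that reaches the soma, so each peak reflects synaptic conductance after filtering by the dendrite and pipette. What spread would I see if every connection were equally strong?

Location would create some, since fast AMPA currents from distant contacts lose more of their peak. But local pyramidal axons contact these cells largely on dendrites in and near stratum oriens, and connections with several contacts partly average over position. Differences in access resistance add further scatter, which the 25 MΩ limit restrains without removing. Together, I'd roughly estimate a coefficient of variation of 0.25 to 0.35 from filtering alone.

Is that enough to mislead me? Connections of this kind range from tens to hundreds of picoamperes, with differences in release site number and release probability, so I'd expect an observed coefficient of roughly 0.8 to 1. For independent multiplicative factors, the values of one plus the squared coefficient multiply. Removing a filtering contribution of 0.3 from an observed 0.9 leaves about 0.81. Filtering would need to reach about 0.55 before correction halved the variance, which seems unlikely here.

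Trial-to-trial release noise matters less still. A within-pair coefficient of 0.5 falls to about 0.07 after averaging 50 sweeps, failures included.

I therefore expect the measured coefficient of variation to be a good estimate of the true variation among these connections in the slice, probably high by roughly a tenth. Most of the spread will reflect real differences in strength.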